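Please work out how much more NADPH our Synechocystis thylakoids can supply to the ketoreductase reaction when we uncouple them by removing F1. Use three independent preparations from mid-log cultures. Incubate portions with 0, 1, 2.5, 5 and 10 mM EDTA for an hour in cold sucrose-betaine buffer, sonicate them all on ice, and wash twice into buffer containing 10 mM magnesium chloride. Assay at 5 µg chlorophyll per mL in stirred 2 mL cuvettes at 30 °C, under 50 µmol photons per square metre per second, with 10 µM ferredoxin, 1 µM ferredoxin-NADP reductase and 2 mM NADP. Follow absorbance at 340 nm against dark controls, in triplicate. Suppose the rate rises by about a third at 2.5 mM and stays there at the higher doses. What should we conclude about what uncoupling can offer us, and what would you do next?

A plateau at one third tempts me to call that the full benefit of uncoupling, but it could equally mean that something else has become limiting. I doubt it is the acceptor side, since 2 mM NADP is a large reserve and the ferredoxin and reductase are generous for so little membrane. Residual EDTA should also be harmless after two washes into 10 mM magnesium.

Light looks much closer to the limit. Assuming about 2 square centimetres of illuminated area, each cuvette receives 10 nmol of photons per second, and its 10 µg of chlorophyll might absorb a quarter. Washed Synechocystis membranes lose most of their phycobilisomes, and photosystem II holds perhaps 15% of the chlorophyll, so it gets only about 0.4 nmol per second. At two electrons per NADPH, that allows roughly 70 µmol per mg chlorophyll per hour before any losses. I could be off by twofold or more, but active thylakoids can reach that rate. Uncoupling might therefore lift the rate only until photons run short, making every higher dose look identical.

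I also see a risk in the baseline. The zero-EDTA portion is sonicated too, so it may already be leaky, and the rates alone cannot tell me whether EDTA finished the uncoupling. If photons are this scarce, I also need to ask whether every portion captures them equally well. A treatment that releases one surface complex may release others, and the remaining phycobilisomes sit on the same face of the membrane as F1. They contain no chlorophyll, so matching chlorophyll would hide their loss. Higher EDTA doses could then relieve more backpressure while collecting less light, and the two effects could produce a plateau. That is only a possibility so far, but it can be tested.

I would conclude that one third may understate what uncoupling offers, and that 2.5 mM has not been shown to be the best dose. Next I would measure phycocyanin per chlorophyll across the series, add purified phycobilisomes to every portion, including the control, until the rates stop rising, and compare them again in the same light. Running the restored control with FCCP would show how much coupling survived sonication. I would choose the lowest dose that approaches that uncoupled rate.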